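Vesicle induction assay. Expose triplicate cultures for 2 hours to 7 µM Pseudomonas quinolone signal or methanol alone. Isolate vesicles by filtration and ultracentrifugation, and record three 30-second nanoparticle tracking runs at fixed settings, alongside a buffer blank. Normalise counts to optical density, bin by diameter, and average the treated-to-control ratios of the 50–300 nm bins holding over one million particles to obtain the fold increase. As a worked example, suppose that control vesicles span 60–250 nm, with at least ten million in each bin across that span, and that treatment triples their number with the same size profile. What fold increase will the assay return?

The thing to check is whether selecting bins and averaging their ratios gives a different answer from dividing the total counts. An unweighted average gives a sparse bin as much influence as an abundant one, so it can mislead if treatment changes the size distribution or if poorly populated bins produce erratic ratios. A cutoff can also discard sizes that appear only after treatment.

For that to matter, though, the ratios must differ between bins, or real vesicles must fall in the excluded ones. Neither happens in your example. The whole 60–250 nm population lies inside the 50–300 nm window. Every occupied control bin holds at least ten million particles, ten times the cutoff, and its treated counterpart holds at least thirty million. The empty bins at either end drop out for both samples. Each retained bin therefore has a ratio of three, and any weighting of those ratios gives three.

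Background particles could pull the ratio towards one by adding to both samples. However, even a million background particles in the least populated permitted bin would give 31 million divided by 11 million, or about 2.8, and the effect would be smaller in fuller bins. Your buffer blank lets you see and subtract instrument and diluent background, and nothing in the example suggests that it is appreciable.

The assay will return a threefold increase, apart from ordinary counting noise, taking the optical densities as equal or the tripling as already expressed per unit of optical density. That agrees with the ratio of total vesicle counts, so the calculation needs no change for this case.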